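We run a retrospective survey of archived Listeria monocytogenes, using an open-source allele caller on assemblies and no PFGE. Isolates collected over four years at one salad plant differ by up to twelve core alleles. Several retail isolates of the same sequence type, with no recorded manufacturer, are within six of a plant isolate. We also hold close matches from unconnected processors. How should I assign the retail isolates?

Assign them by clade. A lineage shared among processors can put an outsider nearer to a plant isolate than its true relatives are, misleading both cutoffs and UPGMA.

Use your assembly-based calls, ignoring missing loci pairwise, for neighbor joining, which tolerates unequal rates. Root on a more distant relative, and provisionally assign only retail isolates inside the plant's clade. Confirm even tiny distances with whole-genome MLST or SNPs, and seek supplier records. Evidence across software is thin, so check that the unconnected processors' isolates stay outside.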